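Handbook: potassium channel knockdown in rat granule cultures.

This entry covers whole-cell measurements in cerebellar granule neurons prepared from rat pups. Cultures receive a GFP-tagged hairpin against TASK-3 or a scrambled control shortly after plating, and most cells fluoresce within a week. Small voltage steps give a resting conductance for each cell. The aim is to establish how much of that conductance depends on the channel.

Each recording captures a neuron partway through its development. In mouse granule cultures, limited evidence suggests that DPP6 knockdown shows much more strongly once cells stabilise, at about two weeks. Rat cultures and other targets need their own check.

1. Pilot both groups around days 10, 14 and 18, because fluorescence does not establish maturity.
2. Find when controls fire repetitively and their resting potential and input resistance stop trending, since this marks the plateau.
3. Fix that window and interleave groups within it, because same-day controls cannot recover an effect that has yet to develop.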